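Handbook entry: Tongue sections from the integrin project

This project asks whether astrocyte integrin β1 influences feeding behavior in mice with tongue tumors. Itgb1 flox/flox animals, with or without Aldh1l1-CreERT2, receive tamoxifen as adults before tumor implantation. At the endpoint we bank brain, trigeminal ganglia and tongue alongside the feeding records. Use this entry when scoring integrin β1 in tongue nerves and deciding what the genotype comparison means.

1. Expect weaker nerve staining in induced Cre-positive mice, and never use their nerves as an undeleted control. Aldh1l1 is detected in Schwann cells of tumor-bearing tongue, and this driver can significantly reduce a floxed protein in tongue nerves. Treating it as astrocyte-only would overlook deletion right beside the tumor.

2. Check the driver in our own sections by co-staining for Aldh1l1 and S100. When reporter mice are available, also count the proportion of SOX10-positive nerve cells that are labeled, because native Aldh1l1 does not prove transgene activity. The existing evidence covers a single floxed protein and does not establish efficiency, or equal activity in healthy tongue and other nerves.

3. Identify the sources of signal. Axons and vessels also carry integrin β1 and should keep it. Estimate the surviving fraction as 1 − f × r × (1 − 2^(−t/h)), with f for the Schwann cell share, r for the fraction losing both alleles, t for time since deletion and h for protein half-life. Successful targeting can thus produce only partial dimming, especially soon after induction.

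4. Select bundles on an independent marker channel. Selecting on integrin brightness would discard the very nerves that lost the most protein.

5. Measure background-subtracted intensity in the glial area, and compare it with tamoxifen-treated Cre-negative littermates to control for the drug. Enter one average per mouse, because nerves from one animal are not independent replicates.

6. If the genotypes look alike, confirm induction in the banked brain and assay nerve for the recombined allele. Failed dosing or lingering protein can both resemble spared Schwann cells.

7. List astrocytes, ganglionic glia and Schwann cells as possible sources of any feeding phenotype, and consider liver, which also expresses Aldh1l1. Only a second driver or a local manipulation can assign the effect to one population.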